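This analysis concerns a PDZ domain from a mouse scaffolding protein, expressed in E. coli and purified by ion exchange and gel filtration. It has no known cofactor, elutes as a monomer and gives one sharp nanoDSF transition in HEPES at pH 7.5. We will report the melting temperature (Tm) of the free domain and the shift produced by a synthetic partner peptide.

Even pure non-metalloproteins can carry stray metal, such as zinc, that raises Tm. How often is uncertain, so we will check. Keeping untreated portions, we will mix protein, peptide and buffer separately with buffer-equilibrated Chelex (50 mg/mL, one hour), remove the resin, and recheck pH and concentration. Both sets will be melted in triplicate, with and without peptide. If Tm(untreated) − Tm(treated) clearly exceeds replicate scatter, we will confirm with EDTA and metal add-back. The reported baseline and peptide shift will both come from treated samples.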